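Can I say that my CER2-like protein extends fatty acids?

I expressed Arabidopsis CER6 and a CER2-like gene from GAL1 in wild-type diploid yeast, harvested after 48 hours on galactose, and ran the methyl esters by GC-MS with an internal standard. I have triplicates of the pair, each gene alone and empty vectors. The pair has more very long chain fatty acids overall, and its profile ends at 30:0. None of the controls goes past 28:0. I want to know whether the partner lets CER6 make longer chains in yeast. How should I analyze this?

Best answer: Yes, the ordinary comparison with your controls will answer that, and you can use the runs you have.

Galactose induction can mislead when a pair makes more of the existing products but nothing longer. It is then tempting to say that the partner only affects quantity, although the expression conditions may be concealing an elongation cycle. This can happen with maize proteins, and it calls for a repeat with the constitutive GPD promoter on glucose for 72 hours. Your pair, however, already makes 30:0 while every control stops by 28:0. Your conditions have revealed extension, so you have no need to reclone.

Work through the data as follows.

1. Confirm the 30:0 peak by matching its retention time and mass spectrum to an authentic methyl ester standard.
2. Dilute that standard to find your detection limit, and inspect the same retention window in every control. CER6 alone is the most informative comparison.
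3. Normalize each fatty acid to the internal standard and the amount of cells extracted. Check that the controls were loaded well enough for 30:0 to be visible if it formed the same share of their very long chain products.
4. Plot each chain length with the individual replicates shown. Report total amount and longest product as separate results.
5. State the promoter, medium, harvest time and host. A repeat in a second diploid, with your present plasmids and induction protocol, is the normal confirmation.

If the peak checks out, write that coexpression allowed production of 30:0, which was undetectable with either gene alone or with empty vectors. Keep the claim to extension in yeast. The host supplies the other elongase components, so the result does not establish direct binding or the longest chain the pair makes in Arabidopsis. Conclusions about the plant need mutants or complementation.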